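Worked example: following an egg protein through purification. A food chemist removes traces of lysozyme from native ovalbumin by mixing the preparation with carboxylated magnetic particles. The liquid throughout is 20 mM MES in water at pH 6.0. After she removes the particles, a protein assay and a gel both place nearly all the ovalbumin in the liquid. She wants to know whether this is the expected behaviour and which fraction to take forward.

Keep the liquid, and accept the result as ordinary ion exchange. Ovalbumin has an isoelectric point of about 4.5, so at pH 6.0 both it and the particles are negative. Lysozyme is strongly positive and is retained.

This argument would fail for a detergent-denatured sample brought to 50% ethanol or more. Under those conditions, used in SP3 cleanup, carboxylate beads generally collect around 90% or more of the protein even at pH 6.0. The likely cause is solvent-induced aggregation, which neither native solubility nor net charge predicts well. The chemist's protein, however, is folded and has met only aqueous buffer. Nothing is driving it out of solution, and the charge argument holds.

She should calculate recovery in the normal way, multiplying the ovalbumin concentration in the liquid by its volume and dividing by the ovalbumin mass loaded. One rinse with the same buffer will recover material held between the particles. She can then confirm that the lysozyme band near 14 kDa has gone, pool the rinse with the main fraction, and continue.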